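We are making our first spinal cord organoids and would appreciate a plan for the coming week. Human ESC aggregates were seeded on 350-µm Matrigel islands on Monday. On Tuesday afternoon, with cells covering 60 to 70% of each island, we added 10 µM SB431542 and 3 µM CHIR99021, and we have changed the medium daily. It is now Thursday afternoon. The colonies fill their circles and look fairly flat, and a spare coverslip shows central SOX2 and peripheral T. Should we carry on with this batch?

The shape these colonies take depends strongly on how full the islands were when induction began. Islands that are already confluent at that moment mostly become domes, usually with the same SOX2 center and T edge as protruding colonies. Yours were 60 to 70% covered on Tuesday, so that concern does not apply. Filling in afterward is no reason to reseed. Segregation is expected on day two and upward growth during day three, so carry on as usual.

1. Change the medium today, keeping SB431542 at 10 µM and CHIR99021 at 3 µM. Let induction run until Friday afternoon to complete the three days.

2. On Friday, fix a spare coverslip, stain for nuclei, SOX2 and T, and collect confocal stacks through the whole height of the colonies. Keep the remaining coverslips alive for organoid culture.

3. Score shape in side views. Count a colony as protruding if it has a localized bell or ring above a flat base, and as a dome if one curve spans the whole colony. Divide the number protruding by the number scored, and record heights. You can expect most to protrude, although yield may vary with the line.

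4. Record marker patterning as a separate result. It tells you whether the center and edge took their expected fates, while the side views tell you whether the tissue took the right shape.

5. Gently detach protruding colonies from the live coverslips, without enzymes. Place each in its own low-attachment well so that they cannot fuse.

6. Culture them with 20 ng/mL bFGF for six days, which takes you to next Thursday, and then assess the organoids for polarity.

Keep a record of Monday's seeding amount and Tuesday's coverage alongside Friday's yield, so that you can repeat the same conditions with your next batch.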